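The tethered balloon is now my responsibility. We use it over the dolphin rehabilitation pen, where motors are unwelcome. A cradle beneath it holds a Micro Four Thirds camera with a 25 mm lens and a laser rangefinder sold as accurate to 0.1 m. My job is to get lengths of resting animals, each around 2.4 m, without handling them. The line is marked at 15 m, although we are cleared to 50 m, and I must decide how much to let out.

The laser sets my scale just as it would on a drone, so fractional height error becomes fractional length error. A swinging cradle and poor returns from water could make that error several times the advertised figure. If it is 0.35 m, it contributes 2.3% at the mark but only 0.8% at 45 m. Even with coarser pixels, going up should roughly halve my scatter without much changing the mean.

That figure is borrowed from sparse drone evidence, so I need our own. I will calibrate the lens and photograph a measured float on separate ascents to several heights, correcting tilt and smoothing false readings. At each height H, I will calculate the mean relative error and its standard deviation, CV. Repeated marking will give pixel error k.

Fitting CV² = (s/H)² + (kpH/(fL))² + c² then gives height error s and constant variation c, with pixel pitch p, focal length f and length L in metres. I will raise the camera to about √(Lfs/(kp)), within our tested clearance, and recheck bias, spread and landmarks another day.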